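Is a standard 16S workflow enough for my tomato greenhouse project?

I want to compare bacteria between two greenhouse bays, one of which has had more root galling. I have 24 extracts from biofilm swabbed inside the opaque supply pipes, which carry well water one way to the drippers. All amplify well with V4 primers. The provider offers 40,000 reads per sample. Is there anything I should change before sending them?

A 16S library is made from whatever templates the primers recognize in an extract. Chloroplasts and mitochondria descend from bacteria and retain similar rRNA genes, so when the extract is overwhelmingly plant DNA, they can supply almost every read.

If you had ground up galls, you would therefore begin by sequencing a pilot with chloroplast-discriminating 799F/1193R, removing the longer mitochondrial product by size. Experience differs among labs, ranging from hardly any host reads to more than nine-tenths, so each tissue needs checking. If the host persisted, you would design oligos matching the remaining organelles exactly and bacteria poorly, with 3′ C3 spacers and melting temperatures above the primers'. You would tune these blockers in the first PCR, retain size selection, and compare blocked with unblocked libraries for gain and bias.

Your swabs, however, came from dark pipes carrying well water that has not yet reached a plant. There is no tomato tissue in them and no light to support algae. The standard workflow is appropriate:

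1. Submit all 24 extracts with a blank, ideally an unused swab taken through extraction.
2. Use the same V4 primers, PCR conditions, cleanup, and indexing for both bays, because changing the region can change the apparent community considerably.
3. Quality-filter and classify the reads. Inspect the blank, remove any stray organelle sequences, and confirm that the bacterial fraction f is high.
4. Plot rarefaction curves to find the bacterial depth D at which they flatten. You need at least D/f filtered reads per sample, which here should be close to D. The offered depth is a reasonable starting point.
5. Compare the bays at equal depth, for example with weighted UniFrac and PERMANOVA, remembering that swabs from one pipe are not independent.

This will describe how the pipe communities differ, although it cannot by itself explain the galling.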